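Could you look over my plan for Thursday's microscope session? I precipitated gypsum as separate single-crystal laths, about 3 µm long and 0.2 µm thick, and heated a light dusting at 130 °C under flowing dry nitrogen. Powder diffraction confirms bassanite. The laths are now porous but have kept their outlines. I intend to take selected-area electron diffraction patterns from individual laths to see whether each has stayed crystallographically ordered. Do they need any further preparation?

Ordinary grid preparation is all they need. Orientation tests on gypsum become misleading with millimetre pieces, whose interiors seem to hold water long enough to dissolve and regrow in random directions. Your laths were a fraction of a micrometre thick when heated, so water had a very short path into dry gas. Go ahead as you intended.

Keep the product under dry nitrogen until Thursday, then disperse it in absolute ethanol onto carbon-coated grids. Choose isolated laths and record their patterns promptly, before detailed imaging. Sample several positions on each, and repeat on several laths.

Index the patterns and state your cell setting. The same single-crystal bassanite pattern along a porous lath supports inherited orientation. Watch for changes during exposure: disappearance of weak h0l spots with odd l points to insoluble anhydrite, while emerging rings may be calcium oxide made by the beam.

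That will answer your question about order within each lath. To claim an exact relationship between parent and product axes, you would also need to index the gypsum before heating.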